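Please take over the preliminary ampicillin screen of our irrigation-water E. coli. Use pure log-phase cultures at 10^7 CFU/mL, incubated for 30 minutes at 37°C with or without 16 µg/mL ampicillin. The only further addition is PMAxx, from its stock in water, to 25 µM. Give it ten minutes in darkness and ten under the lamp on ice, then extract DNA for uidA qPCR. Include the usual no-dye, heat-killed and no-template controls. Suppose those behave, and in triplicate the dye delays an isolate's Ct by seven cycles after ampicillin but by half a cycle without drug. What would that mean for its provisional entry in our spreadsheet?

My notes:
Seven cycles is roughly a hundredfold drop in amplifiable uidA, so about 99% of the template became accessible to dye after ampicillin. Half a cycle without drug says the starting cells were mostly intact. I need to decide whether anything besides ordinary beta-lactam killing could open that gap.

Could the staining step be breaching cells that were only stressed? A detergent enhancer or a good dose of solvent might do that to a weakened envelope, but this dye comes in water and nothing else is added. The lamp step is on ice, and the untreated cells get identical handling. Ampicillin does remain present during the dark incubation, making the effective exposure somewhat longer than thirty minutes, but any further damage is still the drug's doing.

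Could I just be losing DNA? Lysed cells spill it into the medium, and an extraction that starts with pelleting would discard some. However, the delay compares dye with no dye within the treated culture, so that loss affects both tubes and would tend to shrink the difference. The same pairing takes care of extra growth in the drug-free culture. Carried-over dye inhibiting the PCR would have delayed the untreated sample too.

Might a resistant isolate behave this way? The usual mechanism in E. coli is a beta-lactamase that is already being made, and at ten million cells per mL it would protect the culture more than in a standard susceptibility test. Rapid envelope failure in growing cells argues strongly against it. A rare resistant minority could hide in the residual signal, and a single exposure at 16 µg/mL cannot give an MIC or settle a borderline category. With pure cultures and a response this large, those are acceptable limits for a preliminary screen.

I'll enter the isolate as provisionally ampicillin-susceptible by PMAxx-qPCR, with both Ct shifts beside it, and carry on through the collection. It would surprise me if this one proved resistant.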